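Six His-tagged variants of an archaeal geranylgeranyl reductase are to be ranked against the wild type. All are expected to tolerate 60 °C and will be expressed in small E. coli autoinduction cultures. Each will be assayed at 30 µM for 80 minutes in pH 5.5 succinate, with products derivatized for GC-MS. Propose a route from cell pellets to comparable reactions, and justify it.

Model answer: The ranking assumes that equal amounts added remain equal amounts dissolved. Wherever proteins enter a new buffer after being quantified, unseen losses can masquerade as differences in activity.

Thermostability invites heat clearing, but wild-type reductase enriched that way at pH 7.4 mostly becomes insoluble at pH 5.5. Evidence is scant, and the proposed causes, subtle damage or co-aggregation with host material, are unconfirmed. The reference would read low, and a variant that merely precipitated less could be mistaken for a better catalyst.

All seven proteins should be purified from unheated lysates on cobalt resin, which gives wild-type enzyme that tolerates acidification. Elute at pH 7.4 with 10 mM phosphate, 50 mM NaCl and 25 mM EDTA, since imidazole can interfere with derivatization. Keep the stocks neutral until they go into the reactions with 100 mM succinate. Because the variants are untested, incubate a sample of each under the full assay conditions, spin it, and rank only those that SDS-PAGE shows to have stayed in the supernatant.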